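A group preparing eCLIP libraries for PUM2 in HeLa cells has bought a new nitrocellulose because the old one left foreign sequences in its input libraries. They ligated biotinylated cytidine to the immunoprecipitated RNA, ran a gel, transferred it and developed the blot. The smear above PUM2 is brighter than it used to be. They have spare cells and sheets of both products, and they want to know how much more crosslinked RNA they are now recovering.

Run a non-crosslinked immunoprecipitation beside the crosslinked one on each product, and compare the lanes before crediting the brighter smear to better recovery. The reason follows from what produces the light.

A crosslinked lane contains RNA attached to protein by UV, contributing C. It also contains RNA that stays on the membrane without crosslinking, contributing N, and local image background, B. Its intensity is therefore C + N + B. Reading brightness as yield assumes that N is zero, but nitrocellulose can retain non-crosslinked RNA in amounts that vary by product. A sheet with less RNA of its own may retain more of the sample's.

Omitting UV removes C and leaves approximately N + B, provided everything else matches. So use equal amounts of cells, label both preparations identically, split them across the two membranes and measure the region you would excise at one unsaturated exposure. Subtracting local background gives X = C + N for the crosslinked lane and Y ≈ N for its partner. It follows that:

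C ≈ X − Y

R = X/Y

N/(C + N) ≈ 1/R

Compare X − Y between products for a rough answer about recovery. Expect 1/R to be somewhat under a tenth, and occasionally a fifth or more. Those expectations rest on few products, so treat R below about five only as a prompt to investigate. If Y falls on the other product, the membrane is implicated. If X and Y are both weak, examine crosslinking and recovery.

RNA native to the membrane appears in none of these terms because it was never labelled. Look for it separately in the input reads.

Nor does N translate directly into false peaks, and it generally changes enrichment little. Before rejecting the new product, make libraries on both and compare fold-enrichment over size-matched input, significant peaks, and repetitive and abundant RNA families. If the products agree about as well as replicates on one product, distortion is unlikely. This reassurance may not hold without input normalization.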